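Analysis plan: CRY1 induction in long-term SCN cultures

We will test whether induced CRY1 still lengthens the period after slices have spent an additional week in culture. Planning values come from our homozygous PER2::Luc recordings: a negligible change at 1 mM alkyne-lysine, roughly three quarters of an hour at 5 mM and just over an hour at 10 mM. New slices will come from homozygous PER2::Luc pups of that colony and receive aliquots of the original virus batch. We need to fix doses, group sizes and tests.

Earlier effect sizes need adjusting when a project changes to a reporter line that differs in CRY1 or its partners. In particular, moving from the PER2 fusion to pCry1-Luc, with native PER2, can enlarge the response and reveal activity at a lower dose. Here the planning data and new slices share the same reporter genotype and colony. We will use our existing estimates directly.

1. Slices will be randomised within litter to vehicle, 5 mM or 10 mM. We will omit 1 mM, because it did little in this line and our question does not concern the threshold.

2. Group size will rest on the smaller expected effect. For two comparisons against vehicle at 80% power, n ≈ 19 × (SD/effect)² + 1. With an effect of 0.75 h and a planning SD of 0.5 h, we need 10 analysable slices per group. We will prepare 13 per group to allow for culture failure and damping.

3. An analyst blind to treatment will fit periods over at least four cycles before induction and four during it, omitting the first 12 hours after each medium change. The outcome is each slice's change in period.

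4. Slices without a measurable rhythm will be excluded under criteria fixed beforehand. We will report their numbers and the amplitude changes for each group.

5. Each dose will be compared with vehicle by Dunnett's test at a two-sided familywise level of 0.05. Differences will be given in hours with simultaneous confidence intervals.

6. Recording will continue after washout to assess reversal, and a subset will undergo calcium imaging to confirm the period independently.

Sustained, reversible lengthening relative to vehicle will be taken as evidence that the older cultures remain responsive to CRY1.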